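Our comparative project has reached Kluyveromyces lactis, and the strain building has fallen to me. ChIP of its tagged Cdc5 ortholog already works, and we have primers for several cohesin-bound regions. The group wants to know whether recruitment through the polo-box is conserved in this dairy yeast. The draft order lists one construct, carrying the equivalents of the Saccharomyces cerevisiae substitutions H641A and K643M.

Both substitutions hit the phosphate pincer, leaving the peptide-binding cleft intact. In S. cerevisiae, that allele keeps half or more of its cohesin-site signal, although recruitment relies almost wholly on the polo-box and phosphorylatable Scc1 residues. A similar remainder here could fool me into claiming evolutionary divergence.

I'll align the proteins, add the equivalent of the cleft allele W517F/V518A/L530A, and cover both mutants with a repressible wild-type gene. Pincer changes might suffice in this species, so I'll compare both by ChIP after shutoff, at matched protein levels.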